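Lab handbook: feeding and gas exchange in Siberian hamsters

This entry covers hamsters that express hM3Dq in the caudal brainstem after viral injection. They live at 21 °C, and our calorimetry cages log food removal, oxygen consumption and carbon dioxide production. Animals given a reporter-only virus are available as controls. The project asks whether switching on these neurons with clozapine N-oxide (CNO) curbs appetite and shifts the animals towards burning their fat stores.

Most people would start by injecting 1 mg/kg CNO and comparing the groups. That dose can drive brainstem neurons hard enough to cause a torpor-like state, and a cold, metabolically suppressed animal eats little and relies on fat. Reporter controls cannot exclude this, because it comes from the targeted neurons.

1. Allow three days of acclimation and three of baseline, so that cage novelty fades. Log room temperature, since cool housing favours torpor.
2. Compare vehicle with 0.03, 0.1, 0.3 and 1 mg/kg. This matters most, because dose can change the kind of response.
3. Measure body temperature before injection and at 2 and 24 hours to detect cooling and recovery.
4. With gases in ml/h, calculate respiratory exchange ratio (RER) as VCO2/VO2, expenditure in kcal/h as (3.941 × VO2 + 1.106 × VCO2)/1000, and fat oxidation in mg/h as 1.67 × (VO2 − VCO2). Fat's share can rise without more fat being burned.
5. Plot each hour, because daily means hide brief dips.
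6. Run the feeding experiments at the lowest effective dose that spares both expenditure and temperature, and report higher doses separately. If none separates the effects, report them together.
7. Remove food an hour before a daytime injection and check whether RER falls below the vehicle plateau, since eating less lowers RER by itself. Slower gastric emptying may still contribute.
8. Test conditioned taste avoidance before claiming satiety, because a warm animal can still feel sick.

These doses rest on one neuronal population in male mice, so establish the range afresh for each hamster preparation. Cooling with reduced expenditure suggests torpor but does not prove it.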